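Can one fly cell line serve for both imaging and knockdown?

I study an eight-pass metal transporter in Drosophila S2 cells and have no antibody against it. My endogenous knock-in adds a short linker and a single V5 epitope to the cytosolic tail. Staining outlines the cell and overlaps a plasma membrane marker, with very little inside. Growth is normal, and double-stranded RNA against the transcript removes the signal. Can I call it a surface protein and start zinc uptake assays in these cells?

Yes, go ahead. A separate imaging line is needed when location rests solely on a fusion carrying a depletion module, such as an auxin degron of roughly 11 kDa with its epitopes. Such a fusion can pile up in the ER or Golgi while the culture grows happily. Your protein carries only V5, about 1.4 kDa, and your depletion acts on the RNA. You already have the kind of line one would choose for localization, and it shows no internal backlog.

Image several fields with the surface marker, using untagged cells to establish background. For each cell, report background-subtracted V5 signal within the membrane mask divided by total V5 signal. Include the knockdown images, since loss of staining supports specificity. Describe the result as plasma membrane localization of the endogenously tagged transporter.

For uptake, use two nonoverlapping double-stranded RNAs and an irrelevant control RNA, and verify protein loss by blotting on the assay day. Run parental cells alongside to check baseline transport. Nothing you describe calls for another knock-in.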